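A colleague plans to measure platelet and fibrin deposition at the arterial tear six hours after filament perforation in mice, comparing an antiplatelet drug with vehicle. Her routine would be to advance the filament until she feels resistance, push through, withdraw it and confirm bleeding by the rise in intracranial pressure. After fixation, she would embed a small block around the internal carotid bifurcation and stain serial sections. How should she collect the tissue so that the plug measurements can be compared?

Her block is too small. The filament can pierce the proximal intracranial internal carotid artery (ICA), short of the bifurcation, or leave through the proximal anterior cerebral artery (ACA). Neither resistance nor a pressure rise locates the hole. If she stains intact wall, a missed plug could be mistaken for a drug effect.

Proximal ICA punctures can make up half or more of cases in freshly euthanized young adult female mice. They also occur in live animals, although their frequency there isn't established.

She should first try collecting the whole intracranial ICA from the carotid canal onward, with a middle cerebral artery stump and the proximal ACA attached. She should section from the proximal end and locate a complete breach before choosing sections to stain. If none appears, she should examine the stump in the skull base, or try decalcifying bone and artery together. This covers the known sites, but how reliably it preserves an intact tear is unproven.

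She should measure plugs only at identified breaches and record the remaining animals as "tear not recovered," never as zero deposition.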